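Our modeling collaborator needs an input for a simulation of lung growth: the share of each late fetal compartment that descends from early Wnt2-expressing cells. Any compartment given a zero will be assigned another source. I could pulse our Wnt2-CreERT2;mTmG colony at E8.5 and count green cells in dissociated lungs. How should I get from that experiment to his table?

A cell gets counted only if the reporter recombined in it or an ancestor and I can detect the signal. My percentages therefore reflect the reporter as well as ancestry. After this pulse, mTmG typically labels less than a tenth as many lung cells as R26R-EYFP, so the simulation would inherit a severe undercount. The gap is too variable for a fixed correction. Empty compartments need closer imaging, then a littermate comparison of reporters, and stay "not detected" meanwhile. I will collect the counts with EYFP and supply them as lower bounds.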